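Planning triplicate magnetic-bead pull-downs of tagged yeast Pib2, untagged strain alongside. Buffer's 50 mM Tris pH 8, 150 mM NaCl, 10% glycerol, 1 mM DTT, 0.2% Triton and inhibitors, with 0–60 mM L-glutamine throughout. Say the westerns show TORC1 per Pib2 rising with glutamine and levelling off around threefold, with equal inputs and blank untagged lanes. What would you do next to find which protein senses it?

My first thought is whether 60 mM glutamine changes the buffer. With an amino pKa near 9.1, it should lower the pH of 50 mM Tris by only roughly 0.1 unit, an unlikely source of a saturating threefold response. A general solute effect also seems unlikely given the plateau, though I'd include D-glutamine and L-asparagine from here on to establish selectivity.

So I believe the interaction responds to glutamine, but the sensor could be Pib2, a TORC1 subunit, their interface or something else in the lysate. I need to separate them.

I'd next combine bacterially expressed Pib2, or a soluble fragment that retains the response, with purified yeast TORC1 and repeat the titration, checking purity by mass spectrometry. If the response disappears, I'd add back lysate fractions to find what's missing. If it survives, I'd test each partner alone for glutamine binding by saturation-transfer difference NMR, which suits the probable millimolar affinity better than an assay involving washes. Binding only when both are present would suggest a shared site. Finally, I'd look for mutations in the binder that remove glutamine binding, stimulated association and TORC1 activation by glutamine in cells, while sparing basal association. That would identify the sensor.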